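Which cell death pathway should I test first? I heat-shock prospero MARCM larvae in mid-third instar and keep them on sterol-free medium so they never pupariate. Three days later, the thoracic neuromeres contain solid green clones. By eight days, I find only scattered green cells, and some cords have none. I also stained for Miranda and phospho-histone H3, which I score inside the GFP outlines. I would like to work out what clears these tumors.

Best answer: Pictures like these can arise with no cells being cleared. After about a week of extended larval life, late-induced prospero neuroblasts become quiescent-like, and many lose GFP while remaining Miranda-positive. Your outlines exclude exactly those cells. Reduced transcription is the suspected cause, though it is unproven.

Reopen both time points with green switched off. Search each entire cord for contiguous three-dimensional clusters of extra Miranda-positive cells, and count all members, including those with nuclear Miranda. Recognize normal neuroblasts by their solitary, stereotyped positions in controls of the same age and diet, since they also shrink and sprout extensions. Then restore green and divide GFP-positive members by total members at each age. Record wholly dark clusters too.

If totals hold while that fraction drops, your tumors have lost their label. Rare mitoses and cytoplasmic extensions would support quiescence. If totals also fall, go on to test death and differentiation.

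Clustering has not been verified by independent lineage tracing, so check that uninduced siblings have no clusters and that both counts agree in young clones.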